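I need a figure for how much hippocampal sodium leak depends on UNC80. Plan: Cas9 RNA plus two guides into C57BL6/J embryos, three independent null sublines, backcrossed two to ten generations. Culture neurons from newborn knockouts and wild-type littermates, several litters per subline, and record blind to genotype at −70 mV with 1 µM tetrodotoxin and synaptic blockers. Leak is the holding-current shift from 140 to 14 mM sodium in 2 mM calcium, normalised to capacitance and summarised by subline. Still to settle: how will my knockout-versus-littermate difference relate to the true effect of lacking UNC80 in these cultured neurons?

The knockout-versus-littermate difference should be a good estimate of the true effect of lacking UNC80 in these cultures, within sampling error. Expect a substantially smaller sodium leak in knockouts, since UNC80 is needed for normal function of the NALCN leak channel.

The main thing to consider is whether an off-target Cas9 mutation could contribute, especially in sublines backcrossed only twice. To bias the comparison, it would have to alter sodium leak and also be inherited together with the null allele. Unlinked mutations segregate independently of Unc80, so they fall on knockouts and wild-type littermates alike, and each backcross halves the chance of retaining them. A closely linked mutation could persist, but it would have to arise in separate founders and happen to affect this current to explain a result common to three sublines. That is too unlikely to alter the interpretation.

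The measurement also fits the question. Tetrodotoxin and synaptic blockers remove voltage-gated sodium and synaptic currents, while taking the shift within each cell subtracts currents that do not change with sodium. Calcium is the same in both groups, capacitance normalisation allows for cell size, and blinding protects against biased cell selection. Dropping from 140 to 14 mM removes roughly 90% of the inward sodium leak, so the absolute value is slightly below the total, but this factor applies to both genotypes and cancels in their ratio.

For each subline, report wild-type minus knockout shift in pA/pF, and the UNC80-dependent fraction as 1 − (knockout mean / wild-type mean). Combine these with a confidence interval that accounts for cells being grouped within pups and litters. The combined fraction is the figure to quote for UNC80-dependent sodium leak at −70 mV in 2 mM calcium.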